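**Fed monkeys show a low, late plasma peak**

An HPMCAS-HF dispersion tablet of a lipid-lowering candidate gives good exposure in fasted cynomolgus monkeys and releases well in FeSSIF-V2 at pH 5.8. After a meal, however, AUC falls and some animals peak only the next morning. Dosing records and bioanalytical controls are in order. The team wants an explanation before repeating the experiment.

Such profiles can arise when fed intestinal pH, roughly 5–6 in these monkeys, drops too low for the polymer to dissolve and the drug crystallizes within it. Testing at 5.8 misses this. Repeat dissolution at pH 5.0, 5.5, 5.8 and 6.0 for five hours at 75 rpm, using at least twice crystalline solubility and a crystalline control. Examine residues by X-ray diffraction. Suspect the formulation if it leaves crystals and fails to supersaturate at 5.0–5.5 while the control is pH-insensitive. This mechanism remains unproven in animals, so include that control when redosing.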